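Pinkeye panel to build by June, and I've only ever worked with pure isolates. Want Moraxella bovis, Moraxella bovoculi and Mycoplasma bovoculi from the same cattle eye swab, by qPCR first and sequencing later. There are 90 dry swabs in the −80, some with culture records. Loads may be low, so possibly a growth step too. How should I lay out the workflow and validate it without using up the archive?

Extract each swab once and run qPCR directly, keeping a growth step as a fallback. Recovery from dry frozen swabs is possible but needs checking, and Mycoplasma bovoculi is normally cultured in specialised medium and grows much more slowly than Moraxella. Develop everything on mock and fresh swabs, leaving the archive until last.

- Start with published assays, singly and then multiplexed with an internal control. Check several strains per target and near neighbours, especially Moraxella ovis and Mycoplasma bovis. Order the mycoplasma or its DNA now, as sourcing can be slow.
- Run tenfold standards, aiming for 90 to 110% efficiency. Test each target near its limit with a thousandfold excess of the others, because mixed infections are common.
- Make mock swabs with pooled eye swab fluid and 10 to 100,000 cells, then freeze them dry. Screen the fluid first, since healthy cattle can carry all three. Confirm the detection limit with at least 19 positives from 20 separate extractions.
- Vortex each swab in 500 µL PBS, extract half and freeze the rest. Keep the swab head dry at −80 °C. Add the internal control at lysis, include a blank per batch, elute in 50 µL and use 5 µL per reaction. If splitting costs too much sensitivity on the mocks, lyse the whole swab.
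- Lock the protocol, then test about 20 archived swabs, including culture positives and negatives. Expect extra PCR positives, especially for Mycoplasma, which routine culture misses, and confirm a subset with a second target or amplicon sequencing. If the internal control is over two cycles late, retest at 1:5.

That leaves 70 swabs untouched. Set aside a DNA aliquot at extraction for sequencing. Targeted amplicons will suit these extracts best, as most of the DNA will be bovine.

If loads are too low, try leftover positive and negative heads individually in 14 mL aerated brain heart infusion with 1% glucose at 35 °C. This may not suit eye organisms, so follow each by qPCR at 0 hours and every two hours from 8 to at least 16. Harvest when the targets are jointly highest in the positives, which can be after total growth stops. Keep direct testing for the mycoplasma and for measuring loads.

For whole genomes, collect fresh swabs in transport medium and isolate Moraxella on blood agar at 35 to 37 °C for 24 to 48 hours, sending a second swab to a mycoplasma laboratory. Ask a vet or abattoir for material now, since clinical cases may be scarce before summer.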